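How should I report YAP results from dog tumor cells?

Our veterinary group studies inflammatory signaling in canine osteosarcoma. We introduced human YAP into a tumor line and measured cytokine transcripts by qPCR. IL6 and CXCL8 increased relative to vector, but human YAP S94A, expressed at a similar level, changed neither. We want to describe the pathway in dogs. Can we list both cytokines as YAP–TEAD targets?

So far, you can say that both responses need the region around serine 94. Mutating it also loosens YAP's association with serum response factor (SRF). In mammary cells, that matters enough to flip the interpretation: IL6 can be unresponsive to S94A yet go higher when TEAD is removed. The evidence is slim and comes from basal-type mammary cells, so your line needs a direct test.

Keep YAP wild-type and take away TEAD. Identify the expressed canine paralogs, design shRNAs matching the dog transcripts, and deliver them together to YAP and vector cells. Run nontargeting controls alongside, and proceed only if CYR61 and ANKRD1 decrease.

Using linear expression values, compute (YAP − vector) after depletion divided by (YAP − vector) in controls, separately for each cytokine. Check whether the vector values shifted.

A quotient close to zero in healthy cells supports TEAD dependence, which you should confirm with shRNA-resistant TEAD. A partial reduction could mean partial dependence or insufficient knockdown. At about one or above, TEAD is probably dispensable, and SRF is worth depleting next.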